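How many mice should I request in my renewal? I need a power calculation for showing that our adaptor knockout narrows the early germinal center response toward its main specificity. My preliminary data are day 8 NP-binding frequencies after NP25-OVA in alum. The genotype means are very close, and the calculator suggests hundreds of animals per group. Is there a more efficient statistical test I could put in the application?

**Best answer:** Change the immunogen before calculating anything. NP25-OVA leaves so few competitors that further narrowing barely registers, so your effect size may just reflect a ceiling. Pilot conjugates near 3 and 9 NP per OVA until wild-type mice give you one OVA-led and one NP-led response, each retaining a measurable minority. Run a small genotype comparison with both, staining for both specificities. Base your power calculation on the per-mouse log ratio of usual winner to usual loser, and budget for both arms, because real narrowing should strengthen opposite winners in the two.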